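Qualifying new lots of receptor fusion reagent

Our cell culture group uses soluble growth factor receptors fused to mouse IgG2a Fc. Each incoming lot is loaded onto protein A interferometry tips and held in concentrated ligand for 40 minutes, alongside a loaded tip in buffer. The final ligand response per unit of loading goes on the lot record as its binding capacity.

Validate each fusion and ligand pairing first. Ligand binding can hasten release from protein A, a loss that even a perfectly steady buffer tip will miss.

1. Load three tips equally, because loss scales with loading. Losing a tenth of a load five times the ligand signal erases half the response.
2. Place them in the highest ligand concentration, an irrelevant protein, and buffer. Also expose an irrelevant antibody to ligand. These controls separate specific release from general solution effects.
3. Keep recording well past flattening, for up to two hours. Gain and loss can temporarily balance and imitate saturation.
4. Overlay the raw signals. If only the matched pairing declines faster than the buffer tip, treat it as shedding. Crossing beneath that tip strengthens the case but is not required.
5. Move shedding reagents to amine-reactive tips, where covalent bonds retain them. For the others, confirm once that both formats give matching shapes and constants, then reference normally.

Evidence on Fc fusions is sparse, so never assume that one reagent's result applies to another.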